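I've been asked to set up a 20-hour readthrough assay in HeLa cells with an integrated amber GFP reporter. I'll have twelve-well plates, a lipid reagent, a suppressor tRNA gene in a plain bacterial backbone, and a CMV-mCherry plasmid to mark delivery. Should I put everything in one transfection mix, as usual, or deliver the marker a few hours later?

Two transcription units will be working at once, and having different polymerases doesn't guarantee independence. A strong Pol II cassette can reduce the share of cells with Pol III tRNA activity severalfold, with the marker still looking healthy. That would make me underrate the suppressor.

But that problem arises when both units occupy one DNA molecule. Mine are on separate plasmids, and the bacterial backbone brings no mammalian resistance cassette with it. This is already the recommended arrangement. Staggering would only add handling and make red cells a poorer guide to which ones received the tRNA.

I'll mix both plasmids before adding lipid, transfect once, and count green cells among all live cells at 20 hours.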